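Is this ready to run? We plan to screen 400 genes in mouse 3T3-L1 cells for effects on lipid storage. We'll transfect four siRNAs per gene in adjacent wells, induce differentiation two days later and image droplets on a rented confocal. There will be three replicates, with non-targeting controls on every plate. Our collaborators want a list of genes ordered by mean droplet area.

What catches my eye is that you pay to observe each reagent, then hand over only an average. Where several reagents act on one target, each with quirks of its own, a blend may give an equally useful score. The likely reason is that each quirk gets a smaller dose while all the components still work on the target.

Here the quirks are off-target silencing, and keeping them apart commits you to 4,800 wells. The third replicate will faithfully repeat those errors, using money that could have exposed them.

In HeLa cells, pools of four can rank genes as reproducibly as averaged singles. Findings elsewhere are mixed, and for your cells this is only a suspicion, so add a pilot before launching. Screen a subset in both formats, twice each, and see which correlates better with the average of another supplier's siRNAs.

Unless singles are clearly ahead, combine each gene's four equally, at the total concentration you would use for one, and run two independent replicates. That takes 800 wells. Put the savings into different sequences against the strongest candidates.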